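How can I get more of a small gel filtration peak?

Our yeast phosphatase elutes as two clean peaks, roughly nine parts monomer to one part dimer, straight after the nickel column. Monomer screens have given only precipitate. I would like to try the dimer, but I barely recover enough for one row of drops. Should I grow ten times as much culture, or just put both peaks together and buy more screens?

Best answer: Before scaling up, let some protein sit for a few days and run the column again. Two resolved peaks mean that any exchange is slow, so your early ratio may be nowhere near equilibrium. A minor dimer can become the main species in the fridge.

1. Put a third to a half of your next prep at 4 °C. Keep it at several mg/mL if it stays soluble, because dilute protein tends toward monomer.
2. Separate the rest now, leave out the valley fractions, and set whatever drops each pool allows. Flash-freeze any excess in small aliquots.
3. Inject the stored portion daily for three days or more, always at the same volume and concentration. Track dimer area/(monomer area + dimer area). One overnight check can miss most of the rise.
4. Fractionate when the number stops climbing, or earlier if the void peak grows or total recovery shrinks. Run reducing and nonreducing gels to look for clipping and disulfide links.
5. Prepare plates beforehand, so you can concentrate and dispense directly after elution. Use the same screens, mg/mL and temperature for both forms.
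6. Reinject a little of each pool one and three days later. If they regenerate each other, use only fresh or promptly frozen pools from then on, and check a thawed aliquot on the column.
7. Write the species and time since elution on every tray, and keep trays for months. If a hit stops repeating, try newly separated protein before altering the recipe.

Please don't combine the peaks, even if they prove to interconvert. Only one may crystallize, and it can lose that ability as it drifts back to a mixture. Do all the waiting before the last column.

Support for this is limited and qualitative. Your time course will show whether it applies, and if the ratio stays flat or the enzyme deteriorates, drop the ageing.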